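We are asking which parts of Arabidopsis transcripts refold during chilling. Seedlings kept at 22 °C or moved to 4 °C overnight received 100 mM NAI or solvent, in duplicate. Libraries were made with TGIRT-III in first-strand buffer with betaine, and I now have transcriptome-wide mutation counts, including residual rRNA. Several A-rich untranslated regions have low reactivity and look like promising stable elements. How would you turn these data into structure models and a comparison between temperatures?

Those A-rich regions may be open. When TGIRT-III reads NAI adducts as mutations, adenine can respond least of the four bases, despite its strong showing in other SHAPE protocols. Pooled normalization passes that weakness to the folding program as apparent pairing. I would proceed in this order.

First, require 1,000 reads or more per position in both treated and solvent libraries, and subtract the solvent mutation rate from the treated rate.

Second, inspect the unnormalized data. Draw cumulative curves of treated and control rates for each base at each temperature. For each duplicate, calculate adenine's mean increase divided by that of the remaining bases, and confirm that the duplicates agree. A ratio below one is a working expectation resting on a single protocol, and there is no standard value.

Third, find accessible, unpaired nucleotides in the known rRNA structure and compare them by base. Pairing cannot explain quiet adenines at these sites, so a deficit here would seriously weaken the case for your candidates.

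Fourth, decide what the folding program should receive. If adenine separates paired from unpaired rRNA sites, consider giving each base its own normalization. Otherwise, enter adenines as missing data, because rescaling would only inflate noise. Neither remedy has been validated for this problem, so adopt it only if the rRNA model gets closer to the accepted structure.

Fifth, work with regions. Calculate log2(cold reactivity/warm reactivity) at matched positions with positive values and smooth over 10 nucleotides. Compare your candidates with other regions in 50-nucleotide windows, both with and without adenines, since averaging leaves composition bias intact.

A candidate is worth pursuing if its C, G and U positions are also unreactive. Low adenine signal alone does not establish a stable element.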